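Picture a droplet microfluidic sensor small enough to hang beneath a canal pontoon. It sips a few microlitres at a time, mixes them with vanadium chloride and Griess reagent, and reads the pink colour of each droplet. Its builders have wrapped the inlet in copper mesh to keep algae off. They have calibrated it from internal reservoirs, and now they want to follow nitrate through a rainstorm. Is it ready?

It is not, because within minutes that mesh can push the surrounding water past roughly 2 µM copper, where interference begins. Vanadium reduces Cu(II) to Cu(I), which we think destroys the dye's diazonium precursor. You could lose around a third of your reading, and internal standards will never warn you because they miss the mesh. So use a polymer filter in plastic, and change it often. To see the effect yourselves, run fresh canal water through both inlets with realistic contact times, and compare the percentage bias, 100 × (mesh/plastic − 1), with your replicate scatter.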